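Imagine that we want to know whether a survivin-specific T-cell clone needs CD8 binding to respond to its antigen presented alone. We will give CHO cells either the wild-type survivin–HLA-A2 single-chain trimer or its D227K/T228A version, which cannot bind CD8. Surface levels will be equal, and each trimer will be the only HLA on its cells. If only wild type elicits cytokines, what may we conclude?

Recall when this mutant's silence misleads. With abundant nonstimulatory HLA-A2 on the same cell, a cognate D227K/T228A trimer can activate T cells, because those neighboring molecules still bind CD8. That makes it a poor general-purpose negative control.

But look at our cells. They carry no other HLA, so there is no such neighbor, and CD8 dependence is exactly what we are asking about. Expression is equal, and wild type works. We take the ordinary reading: under these conditions, this clone needs CD8 binding to respond.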